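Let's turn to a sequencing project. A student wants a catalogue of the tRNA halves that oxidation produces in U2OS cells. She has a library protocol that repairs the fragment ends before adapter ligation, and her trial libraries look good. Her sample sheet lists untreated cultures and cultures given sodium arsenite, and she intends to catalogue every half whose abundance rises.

An RNA stress specialist would stop at the word arsenite. The antioxidant N-acetylcysteine leaves that cleavage intact, so no depth of sequencing could pin these halves on oxidation. Arsenite releases RNases from their inhibitor, RNH1. Peroxide inhibits the RTCB ligase. For a strong yield you want both, and menadione gives you both. She should sequence cells given vehicle or 100 micromolar menadione for two hours, each with and without 5 millimolar N-acetylcysteine, and catalogue the induced halves that the antioxidant removes. Not every lab sees this pattern, so check it by northern before making libraries.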